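Dear Mira,

A plankton ecologist would naturally trust a seasonal switch in feeding, inferred from RNA, if it survived resampling the reads. Yet changing the reference database can erase it, probably because gaps in a reference resemble silent genes.

Evolutionary biologists meet something similar when several small sets of species all support weak gene flow, and a fuller analysis rejects it. Poorly estimated population sizes possibly contribute. Each field can get agreement while leaving an influential choice untested.

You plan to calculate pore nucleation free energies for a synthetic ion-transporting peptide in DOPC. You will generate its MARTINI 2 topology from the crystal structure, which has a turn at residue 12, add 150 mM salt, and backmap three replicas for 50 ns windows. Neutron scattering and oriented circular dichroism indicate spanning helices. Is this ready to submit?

Your replicas share a topology, as those reads share a database, and errors common to every run escape the error bars. The turn removes helical restraints, which can let peptides lodge in the pore folded double. They can need microseconds to straighten, so your windows could look converged while overstating the cost by tens of kJ/mol. Not every lab finds this, and I only suspect it for your peptide.

Please change the topology first. You needn't leave the choice unresolved, as the ecologist must, because your experiments favour one option. Assign a continuous helix, including residue 12, and let the atomistic peptide bend if it will. Count spanning and U-shaped peptides on both sides of backmapping. If you can afford it, run the hinged version too, and report it separately as a sensitivity test.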